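# Accounting for pheophorbide A in antiviral extract screens

Ethanol extracts of dried leaves commonly contain pheophorbide A, a chlorophyll breakdown product. Pre-incubated with SARS-CoV-2, it protects Vero E6 cells at tens of ng/mL. Expect that a few tenths of a percent by mass can account for an extract's entire protection at roughly 15–50 µg/mL, though this match rests on single screening runs. Results differ between labs, so check this in your assay.

Choosing extracts for fractionation by protection alone can therefore mean chasing a known pigment. Discarding all that contain it risks losing extracts that protect more than their pigment predicts.

The pigment is a photosensitizer. Even with dark incubations, handling light might supply much of its potency, though this hasn't been shown. Give standards and extracts identical lighting.

To check, measure your best extracts' pigment and test pure compound across those levels, including a strictly light-protected plate. If it is inactive under usual handling, rank by protection. If active, follow the steps below. If shielding lowers protection, standardize lighting; otherwise keep your handling. If you can't check, treat leaf hits as possibly due to pigment.

This procedure is workable, though not proven better than usual selection.

1. Quantify pheophorbide A by HPLC at 650 nm, injecting extracts at 10 mg/mL against standards spanning about 0.06–15 µg/mL.
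2. Build the pure compound's dose-response curve in your assay from three independent runs, spanning negligible to full protection.
3. Test extracts at five doses from about 2 to 100 µg/mL. Calculate protection = (sample − virus control) / (cell control − virus control). Include virus-free extract wells and compare at non-toxic doses. Extracts that raise the viability signal can inflate protection.
4. Multiply dose by pigment mass fraction and read predicted protection from the curve. If the prediction nears 100%, dilute further, because saturation hides other actives.
5. Keep extracts whose protection exceeds 80% and is significantly above prediction, correcting for multiple comparisons. Where pigment is negligible, compare against zero with assay noise of about ten percentage points.
6. Repeat the comparison after partitioning and fractionation, since the pigment concentrates in particular fractions. Use LC-MS to find features enriched in fractions with excess protection relative to their neighbors.

An excess is only unexplained activity and could come from other chlorophyll derivatives. A match doesn't exclude other actives, and pigment-rich extracts can also fall well below prediction. Whether the approach holds for other viruses, human airway cells or treatment after infection isn't established.

Where the pigment is active in your assay, fractionate first the strongly protective extracts whose excess repeats in an independent run.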